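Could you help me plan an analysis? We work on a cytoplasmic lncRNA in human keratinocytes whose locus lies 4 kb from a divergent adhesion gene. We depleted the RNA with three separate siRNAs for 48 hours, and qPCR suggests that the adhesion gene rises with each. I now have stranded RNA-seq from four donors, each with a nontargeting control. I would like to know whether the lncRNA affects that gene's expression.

Run an ordinary differential expression analysis, paired by donor. Had you cut the locus out, I would first look for transcripts that had lost their termination signals and continued into the adhesion gene, which can happen even with divergent pairs. Your siRNAs leave the DNA and its terminators intact on both strands, so gene counts are a suitable starting point.

First, count reads with the correct strand setting and verify that each siRNA depleted the lncRNA. Next, fit a model in edgeR with donor and treatment, keeping the three siRNAs as separate treatment levels. Report the adhesion gene's fold change and adjusted P value for each against the control. Then check whether the siRNAs share a seed sequence, since agreement is most persuasive when their likely off-targets differ.

If all three agree, conclude that lowering this RNA raises the adhesion gene's expression in keratinocytes. Rescue with an siRNA-resistant copy would strengthen that conclusion. The effect could be indirect, so do not infer a local mechanism from proximity alone.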